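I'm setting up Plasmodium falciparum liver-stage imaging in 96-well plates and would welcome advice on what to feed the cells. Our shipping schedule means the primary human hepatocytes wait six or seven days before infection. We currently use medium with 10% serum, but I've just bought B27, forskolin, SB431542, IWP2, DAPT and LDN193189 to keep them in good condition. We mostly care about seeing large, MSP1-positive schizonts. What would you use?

My first choice would be serum-free Williams' E with B27 and just 0.5 µM IWP2. In serum medium, cells lose much of their permissiveness within two to five days. B27 buys roughly another week, and IWP2 improves size and MSP1.

Resist putting all five compounds in. The hepatocytes would stay differentiated, yet you would probably see sparser, smaller schizonts than with B27 alone. Why the individual benefits vanish is unresolved, and the evidence comes largely from one strain, so confirm it with yours.

Set up the base alone and separate wells with IWP2, 10 µM SB431542 or 5 µM DAPT. Give any blend its own wells, using identical donor cells and sporozoites. Dose daily from the day after plating, and return to the same media after the three-hour inoculation. Going back to your serum medium erases IWP2's advantage.

Fix on days five and seven. Record parasite and host nuclear counts, then HSP70 area, DAPI and MSP1 for about 100 schizonts per well. Compare medians over three or more independent infections. A blend earns its place only by outdoing both the base and its strongest component.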